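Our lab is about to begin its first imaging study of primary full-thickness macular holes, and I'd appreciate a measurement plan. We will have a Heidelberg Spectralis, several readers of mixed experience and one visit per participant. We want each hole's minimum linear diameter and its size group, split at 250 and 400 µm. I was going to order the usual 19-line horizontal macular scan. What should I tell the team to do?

The instrument builds its picture from separate cross-sections, and a reader can only measure the ones it took. Horizontal lines may pass beside a hole's center or across its shorter dimension, which is the probable reason that the scan you had in mind gives values roughly 50 µm below radial scanning on average. Trainees and experts both get this shortfall, and it alters the grouping for about 20% of holes.

Tell the operator to select a radial pattern of 24 sections and manually align its center with the hole. Tell the readers to work in two stages. They first search across sections for the one where the hole is widest. They then search within that section for the narrowest gap, measuring parallel to the pigment epithelium and ignoring any operculum. Repeatability should be much the same as with rasters.

Since you have only one visit, take the horizontal scan as well if you may later compare against work based on that mode. Store each value under its scan type, and use the radial one for your study's diameters and groups.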